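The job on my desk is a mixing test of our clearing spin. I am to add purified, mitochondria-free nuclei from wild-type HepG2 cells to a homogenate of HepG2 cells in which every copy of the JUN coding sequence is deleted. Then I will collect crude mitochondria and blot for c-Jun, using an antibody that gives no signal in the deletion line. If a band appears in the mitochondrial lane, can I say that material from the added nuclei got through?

I should run the blot as planned and read that band as carryover from the added nuclei.

The time to distrust such a reading is when the mitochondria could have brought their own Jun. Ordinary HepG2 cells have c-Jun and Jun-D in both mitochondria and nuclei, so a band in their mitochondrial fraction does not establish contamination. That is why histone H3 is the default marker for those preparations.

In my mixture, though, every mitochondrion comes from a cell that cannot make c-Jun. The wild-type material contributes nuclei and no mitochondria, and the antibody sees nothing in the deletion line. All the c-Jun in the tube therefore starts in the nuclei I add. Whether it reaches the pellet in whole nuclei, on chromatin fragments or as released protein, it is still material from those nuclei, which is exactly what I have been asked to detect.

I'll keep the c-Jun antibody and score any run with a clear band in the mitochondrial lane as having let nuclear material through.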